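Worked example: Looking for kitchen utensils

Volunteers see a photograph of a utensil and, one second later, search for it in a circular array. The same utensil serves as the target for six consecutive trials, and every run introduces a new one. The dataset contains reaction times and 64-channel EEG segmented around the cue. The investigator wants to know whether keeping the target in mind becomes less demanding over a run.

A quick analysis could conclude that demand grows even as searches speed up. It would treat rising late voltage as a larger late positive component (LPC), although photographs can fill that window with a negative slow wave that diminishes on repetition. Parietal electrodes alone might miss the effect.

The decisive step is therefore identification. Using averaged mastoids and a 200 ms pre-cue baseline, collapse over repetitions, plot Fz, Cz and Pz individually, and map 475–700 ms. Centroparietal positivity favours an LPC, while sustained frontocentral negativity favours the slow wave. Location matters because polarity depends on the reference.

For the slow wave, extract each volunteer's signed Cz mean per presentation and run a Greenhouse–Geisser-corrected ANOVA. Subtract presentation one from the mean of presentations two to six. A positive difference indicates a smaller component.

Score the N2 (200–250 ms, Cz) and N400 (350–450 ms, sites from the collapsed map) independently. The slow-wave interpretation has limited support, so check whether its map and repetition pattern match the N400's, which could indicate lingering familiarity.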